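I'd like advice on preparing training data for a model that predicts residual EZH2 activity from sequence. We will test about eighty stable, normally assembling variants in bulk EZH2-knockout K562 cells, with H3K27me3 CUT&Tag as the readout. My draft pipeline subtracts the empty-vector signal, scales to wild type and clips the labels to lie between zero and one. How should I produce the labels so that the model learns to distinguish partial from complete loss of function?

Your draft could label weak and inactive variants alike as zero, erasing the distinction you want learned. In bulk K562 knockouts at day 14, empty vector retains more H3K27me3 than catalytically dead Y731F rescue, and clipping would conceal the resulting negative scores. Include both controls in each batch, matching Y731F expression to the variants, and compare them before training. If they agree, either baseline works. If empty vector is higher, train on (variant − Y731F)/(wild type − Y731F) and publish the empty-vector value with the labels.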